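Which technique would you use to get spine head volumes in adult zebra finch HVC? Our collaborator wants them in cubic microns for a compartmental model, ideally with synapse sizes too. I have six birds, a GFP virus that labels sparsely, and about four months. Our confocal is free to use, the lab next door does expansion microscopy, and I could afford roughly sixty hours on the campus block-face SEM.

I'd use the block-face SEM, which gives both head volumes and synapse areas. Confocal can't resolve most heads, and expansion is preferable only if projection cell identity matters more than accuracy.

- Perfuse with 2% formaldehyde and 2.5% glutaraldehyde, locate HVC in vibratome slices, and stain with reduced osmium, thiocarbohydrazide, osmium, uranyl acetate and lead aspartate.
- Spend ten hours piloting one bird and ten each on four more, leaving one bird and ten hours spare.
- Image 20 µm cubes with 6 to 8 nm pixels and 40 to 50 nm cuts.
- Reserve two months for segmentation, including neck lengths and diameters, which the model will need.

GFP won't show in EM, but confocal images of neighbouring slices can supply dendritic trees. Tell your collaborator whether volumes are corrected for shrinkage. Processing can shrink heads while sparing synapse areas, so avoid one factor for both. Perfused heads may not shrink, so check against high-pressure frozen HVC before correcting.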